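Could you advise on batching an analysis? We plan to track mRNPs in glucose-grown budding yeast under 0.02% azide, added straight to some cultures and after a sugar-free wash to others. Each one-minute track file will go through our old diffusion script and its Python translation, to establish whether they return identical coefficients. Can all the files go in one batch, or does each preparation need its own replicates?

Your samples reach one treatment by two routes, and cells often carry their recent handling into a measurement. That misleads when a difference between samples is credited to something else.

The effect will probably be in your files. Directly added azide cuts mRNP diffusion by about 60%, against about 30% after washing, possibly because the cytosol acidifies more. But you are comparing each file with itself. Whatever the wash does to a cell, both scripts receive the same coordinates and should return the same answer.

Use one batch, with no extra replicates. Give both scripts the same fitting window, such as the first ten lags, subtract their outputs file by file, and investigate any difference beyond rounding error.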